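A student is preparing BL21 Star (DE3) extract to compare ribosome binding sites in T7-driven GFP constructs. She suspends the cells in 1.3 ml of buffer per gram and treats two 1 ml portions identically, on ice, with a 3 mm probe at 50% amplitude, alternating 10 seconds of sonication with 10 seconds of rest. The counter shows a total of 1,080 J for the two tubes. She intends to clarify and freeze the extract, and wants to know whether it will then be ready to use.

The decision follows from what sonication does to the suspension.

Energy opens cells and releases their translation machinery, but beyond an optimum it lowers extract activity. Because that energy is spread through the sample, the relevant quantity is the dose, D = E/V, where E is the energy in joules and V is the volume in milliliters.

Now let R be the yield after run-off, an hour at 37°C plus a second spin, divided by the yield after direct freezing. Run-off is worthwhile when R exceeds one. For this strain and setup, that is expected around 1,070 J/ml, where there is lost activity to recover. The treatment may remove interfering material released by harsh lysis, although that explanation is untested. Around the optimum of 540 J/ml, the extract needs no such rescue.

Her counter reading covers two equal portions, which gives:

D = 1,080 J / 2 ml = 540 J/ml.

She is at the optimum, so her plan stands. She should add DTT to 3 mM, centrifuge for 10 minutes at 12,000 × g and 4°C, and flash-freeze the supernatant in aliquots.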